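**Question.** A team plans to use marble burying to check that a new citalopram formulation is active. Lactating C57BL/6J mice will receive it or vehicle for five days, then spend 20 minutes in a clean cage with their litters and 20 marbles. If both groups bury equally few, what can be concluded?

**Model answer.** The assay is being applied outside the population that defined its normal range. Any such tool carries its original subjects' properties with it. CT software built for iodine, for instance, overcorrects calcium for body size, because calcium's signal changes less.

Here the hidden assumption is that controls bury about half the marbles, as solitary nonlactating mice do. Dams with pups bury roughly one, even in a clean cage. Nothing about activity follows, and a good formulation could be rejected.

The team should retest with the pups warm and out of earshot, allow 30 minutes of acclimation, and confirm substantial burying in vehicle dams. Substituting females that have never given birth would be unsafe: on limited evidence, 5 mg/kg daily for five days can bring separated dams close to the floor yet leave those females unchanged.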